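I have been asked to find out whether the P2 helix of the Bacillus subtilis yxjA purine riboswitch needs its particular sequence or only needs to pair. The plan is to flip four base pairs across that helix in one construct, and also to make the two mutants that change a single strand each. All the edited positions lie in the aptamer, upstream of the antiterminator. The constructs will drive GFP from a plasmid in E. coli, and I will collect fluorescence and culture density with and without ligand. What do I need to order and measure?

Four pairs flipped at once makes me pause, because that can go badly in a terminator. In yxjA reporters, exchanging several pairs across the terminator stem can impair termination even though complementarity and GC content are preserved. A mutant meant to lock off then stays on. For that kind of job I would add swaps singly from each end of the segment shared with the antiterminator, stop at the smallest change that locked the switch off, and retest any bright mutant without its aptamer.

But my edits are all in the aptamer, and every construct keeps the wild-type terminator. If I deleted the aptamer from each mutant, I would delete the mutations too and build the same plasmid three times. Those controls could tell me nothing about differences among my mutants. The ordinary disruption and rescue design is the right one.

First, I will build the mutant with the 5′ side of P2 changed, the one with the 3′ side changed, and the combination that restores pairing. I will sequence all three.

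Second, I will grow independent colonies of each beside the wild-type reporter, with and without ligand, and include cells lacking GFP for background.

Third, I will subtract the medium blank, divide fluorescence by culture density, and remove the cellular background. I will compare both the expression levels and the fold repression, which is the signal without ligand divided by the signal with it.

If the single-strand mutants lose regulation and the combination regains it, that supports a need for pairing more than for those particular bases. If the combination also fails, base identity may matter or the aptamer may fold differently, and I will report it that way.

I am ordering the three mutants as planned, with no separate terminator constructs.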